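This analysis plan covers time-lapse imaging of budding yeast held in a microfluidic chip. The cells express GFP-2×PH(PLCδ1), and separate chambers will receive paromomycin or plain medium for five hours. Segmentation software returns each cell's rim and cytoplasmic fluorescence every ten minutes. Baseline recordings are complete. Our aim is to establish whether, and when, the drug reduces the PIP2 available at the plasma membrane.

The decisive recordings will come from cells whose PIP2 has been lowered partway. In ordinary cells, traces may stay flat despite an active binder, probably because the sensor protects the lipid it occupies. More frequent frames cannot fix that.

We will load raffinose-grown strains carrying galactose-inducible myristoylated p110α, a PIP2-consuming kinase, or a kinase-dead control. Neither will carry kanMX, which confers aminoglycoside resistance. Each will receive 2% galactose with and without drug. A pilot will set sample size and confirm that active enzyme leaves intermediate labeling on the chip. CAAX-anchored p110α is excluded because it depletes too severely.

At each time, we will calculate D, the percentage of rim-labeled cells without drug minus that with drug. The primary endpoint is D(active) minus D(kinase-dead) at five hours, across at least three independent runs with over 100 cells per group. Sequestration predicts a positive value. Spots will be tallied separately, since they do not establish PIP2 specificity.

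We will also test whether soluble p110α increases growth inhibition by the drug. Neomycin, the only compound supporting this design, will serve as a benchmark. Any onset time will apply only to sensitized cells.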